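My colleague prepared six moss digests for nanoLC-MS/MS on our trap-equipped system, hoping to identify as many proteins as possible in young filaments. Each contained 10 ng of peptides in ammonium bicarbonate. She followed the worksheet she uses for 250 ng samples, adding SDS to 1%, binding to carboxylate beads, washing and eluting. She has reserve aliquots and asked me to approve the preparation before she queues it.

I would repeat it from the reserves. SDS tolerance drops with peptide amount: 250 ng copes with 5%, whereas at 10 ng she should expect 1% to erase roughly three quarters of her identifications. Simply omitting it leaves the clean-up losses, which polyethylene glycol (PEG) can more than cancel. Before binding, she should replace SDS with 0.01–0.1% PEG, using equal parts of sizes 200, 400, 600, 3000, 4000 and 8000. The optimum is unsettled, so she should try both ends of that range on spare digest.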